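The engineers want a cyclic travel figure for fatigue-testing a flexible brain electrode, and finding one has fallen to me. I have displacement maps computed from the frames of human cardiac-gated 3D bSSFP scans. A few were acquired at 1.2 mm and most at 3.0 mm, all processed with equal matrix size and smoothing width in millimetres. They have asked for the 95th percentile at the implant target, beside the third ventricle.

That upper tail could be filled by the coarse scans. Phase-based optical flow works from image brightness, so I can't count on big voxels averaging movement away. Those over about 1.8 mm can exaggerate it even with identical processing, perhaps through fluctuating fluid signal.

I'll calculate a provisional percentile from the 1.2 mm maps only, flag the small sample and ask for more. With evidence this sparse, any conversion factor would be invented. The 3.0 mm maps stay out unless same-person scans agree across resolutions within retest scatter, and I'll verify amplitude against DENSE before the rig is set.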